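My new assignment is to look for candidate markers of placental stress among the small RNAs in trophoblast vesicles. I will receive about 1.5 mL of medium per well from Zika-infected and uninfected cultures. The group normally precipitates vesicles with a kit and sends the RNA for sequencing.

That pellet would contain Zika particles as well. Flavivirions generally rupture under heat that vesicles can survive, but I also need digestion, since heating leaves residual genomes. All clarified samples, controls included, will therefore get RNase A (1 U/mL, no detergent) followed by an hour at 56°C. I will centrifuge them (3,000 × g, 15 minutes, 4°C), precipitate the supernatants and dissolve the pellets in strong denaturant. Because I am extrapolating from West Nile virus, a contained pilot must first show that plaques and viral RT-PCR signal disappear while vesicle RNA persists.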